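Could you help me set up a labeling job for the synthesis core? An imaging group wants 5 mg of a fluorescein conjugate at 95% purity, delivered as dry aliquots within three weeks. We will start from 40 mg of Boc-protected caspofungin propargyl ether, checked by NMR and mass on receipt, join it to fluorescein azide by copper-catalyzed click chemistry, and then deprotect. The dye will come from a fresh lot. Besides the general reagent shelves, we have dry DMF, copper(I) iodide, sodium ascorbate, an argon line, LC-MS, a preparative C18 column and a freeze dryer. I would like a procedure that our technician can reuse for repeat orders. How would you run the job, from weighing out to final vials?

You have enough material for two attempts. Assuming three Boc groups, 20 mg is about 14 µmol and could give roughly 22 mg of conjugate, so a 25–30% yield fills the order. Before spending either half, consider whether the substrate could tie up its own catalyst. Even with masked amines, this ring is crowded with oxygen donors. Only running the reaction has shown that the protected alkyne can remain completely unreacted without a copper ligand; it could not have been predicted. Support for this is slim, sequestration is only the suspected reason, and laboratories do not all find the same thing. A ligand is cheap, so I would use one from the outset and test conversion early.

Have the technician combine 20 mg of alkyne and two equivalents of azide in 1.75 mL of DMF under argon in the dark. Reasonable first loadings are 0.2 equivalents each of copper iodide and 2,2′-bipyridine, premixed, plus 0.4 of ascorbate. Run LC-MS after two hours, heating to 60 °C if needed. Follow with C18 isolation, two hours in concentrated HCl and isopropanol (1:3) at room temperature, and repurification. Confirm mass and 95% purity, then aliquot and freeze-dry.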